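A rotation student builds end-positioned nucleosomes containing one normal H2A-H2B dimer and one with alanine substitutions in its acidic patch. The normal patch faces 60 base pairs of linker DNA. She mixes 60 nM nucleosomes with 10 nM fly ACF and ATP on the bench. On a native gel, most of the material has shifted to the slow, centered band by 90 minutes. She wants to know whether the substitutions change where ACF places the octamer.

**Question 1. Can she conclude that positioning is normal?**

No, because ISWI motors such as ACF move the octamer toward its intact patch. Hers should travel through the center toward the opposite end, making the band rise and then fall. ACF binds as a dimer, so the fraction of nucleosomes carrying a pair is at most enzyme/(2 × nucleosomes), here one twelfth. Sliding should also slow as the DNA ahead shortens. These effects probably explain why centering can be quick while departure takes overnight to days.

**Question 2. How should she repeat the experiment?**

The essential changes are a much longer course and a parallel reaction with excess enzyme. She should sample at 0, 1, 4, 16 and 60 minutes, then at 4, 17, 48 and 90 hours. A second tube with 100 nM ACF, also sampled at 15 and 30 seconds, will show the likely destination sooner.

She needs symmetric wild-type nucleosomes as a centering reference, plus a no-ATP tube kept for all 90 hours to expose spontaneous sliding or disassembly. She should measure centered, end-positioned and free DNA bands as fractions of each lane. ATP-dependent free DNA or hexasomes may be real products, since sliding off an end appears to destabilize the particle. The timing has only qualitative support, and she can shorten the schedule if a pilot shows that her preparation finishes earlier.

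**Question 3. When may she name a final position?**

Late samples several-fold apart, such as 17 and 90 hours, must agree and resemble the excess-enzyme result. If the two concentrations disagree, she should first suspect an unfinished reaction. If movement stalls, she should add fresh ATP to one aliquot and fresh ACF to another to test for exhaustion. Bands that are still changing justify reporting only a direction. Finally, she should map the octamer by histone-DNA cross-linking, because mobility cannot distinguish the two ends.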